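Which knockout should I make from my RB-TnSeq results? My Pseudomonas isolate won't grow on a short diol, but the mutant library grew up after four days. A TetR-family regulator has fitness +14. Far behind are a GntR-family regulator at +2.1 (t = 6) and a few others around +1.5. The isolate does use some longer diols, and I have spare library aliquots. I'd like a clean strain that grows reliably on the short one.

Plan on three strains: the TetR deletion, a partner deletion, and the double.

Your winner had four days to outgrow cells that were doing nothing, so +14 does not promise good growth. Another repressor may still limit part of the pathway, and no mutant in your pool tested losing both.

Use the spare aliquots on neighboring diols, including ones the parent uses well and poorly, plus glucose. Consider every regulator above fitness 1 and t = 4 on your target. If the GntR hit becomes strong on another diol but stays neutral on glucose, it is a good candidate. Check whether it sits beside catabolic genes that score negatively there, ideally covering a different step from the TetR targets. Leave unsupported hits for later.

Above all, start the three in-frame deletions together. The partner can look useless alone and still be needed in the double.

Compare their lag, rate, and final density with the wild type in replicate on each diol, watching for trade-offs. This only works if the enzymes are present but repressed, and it is not established that weak hits usually help. If a single grows as well as the double, keep the single.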